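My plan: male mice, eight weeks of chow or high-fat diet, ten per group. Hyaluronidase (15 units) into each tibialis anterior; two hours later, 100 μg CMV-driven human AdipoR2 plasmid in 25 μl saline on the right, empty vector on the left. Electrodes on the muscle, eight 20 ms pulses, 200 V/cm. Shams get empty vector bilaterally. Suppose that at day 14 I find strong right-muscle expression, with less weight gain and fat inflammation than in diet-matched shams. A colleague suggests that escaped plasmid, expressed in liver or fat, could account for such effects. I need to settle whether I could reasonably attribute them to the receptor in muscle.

Yes, I could reasonably attribute the effects to AdipoR2 in muscle. For escaped plasmid to explain them, liver or fat would need substantial expression over much of the fortnight. Naked DNA reaching blood is degraded and cleared within minutes, and efficient liver transfection takes something like a rapid intravenous injection of roughly 2 ml, against my 25 μl into muscle. The pulses permeabilise only tissue near the electrodes, so even a broadly active CMV promoter should give negligible distant expression. The receptor is membrane-bound and stays where it is made, while shams share the hyaluronidase, DNA and injury. I would read the whole-body changes as downstream consequences of expression in the treated muscle.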